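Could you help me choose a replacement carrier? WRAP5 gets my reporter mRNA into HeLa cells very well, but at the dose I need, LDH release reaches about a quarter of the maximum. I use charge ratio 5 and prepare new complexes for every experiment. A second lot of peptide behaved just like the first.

Before replacing WRAP5, change the age of your complexes. Remaking them each time keeps them in what may be their harshest state, and a new peptide lot does not alter that.

Combine peptide and mRNA as usual, then refrigerate the mixture at 4 °C for a month. Expect less membrane damage with useful expression, though the supporting data are sparse. Hold back unmixed ingredients so that you can test new and stored complexes on one plate and one blot. Keep WRAP5 if the stored batch lowers LDH, ideally well under 20%, and makes enough reporter.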